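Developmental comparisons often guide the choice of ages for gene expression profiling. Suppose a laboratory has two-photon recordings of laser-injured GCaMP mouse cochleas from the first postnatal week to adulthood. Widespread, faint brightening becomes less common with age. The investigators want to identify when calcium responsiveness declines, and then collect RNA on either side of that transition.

Such recordings arise from indicator fluorescence together with the tissue's own optical behaviour. Injured epithelium can brighten without indicator, possibly more often before hearing begins. Because this also lasts about a minute and diminishes with PPADS, neither property identifies calcium. Evidence remains sparse, so before choosing ages, ablate several indicator-negative littermates at each, matching turn, depth, power, gain and lesion size. Subtract background and compare ΔF, the rise above the 30-second prelesion baseline. Date the transition using only responses that follow expressing cells and clearly exceed their age-matched negatives.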